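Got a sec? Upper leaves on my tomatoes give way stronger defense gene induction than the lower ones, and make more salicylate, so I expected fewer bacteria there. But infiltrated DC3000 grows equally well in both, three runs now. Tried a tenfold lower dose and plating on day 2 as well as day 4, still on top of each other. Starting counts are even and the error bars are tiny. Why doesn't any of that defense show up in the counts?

Most likely DC3000 is suppressing the defenses that matter in both sets of leaves. Its effectors and coronatine are very effective in tomato, and salicylate and marker transcripts can rise strongly without limiting growth. Coronatine activates jasmonate signaling and dampens salicylate defenses inside the leaf, so it can hide a resistance difference even after infiltration. Evidence for this masking between leaf ages is mixed, so check it in your tomatoes. With even starting counts, two doses and two time points, I would believe the equal growth, but it does not yet show equal resistance.

The quickest test is to infiltrate both leaf positions on the same plants with DC3000, a coronatine-deficient mutant and the avrPto avrPtoB double mutant, at about 10,000 to 100,000 cells per ml, and count on days 0 and 3. Make the coronatine mutant your main comparison, and test the leaf position by strain interaction on log counts. If the upper leaves restrict a weakened strain better, their advantage is real and the wild type overcomes it. A hrcC mutant is less informative because it barely grows anywhere.

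Next, the response may come too late. Compare absolute salicylate and transcript levels at 0, 6, 12 and 24 hours, since a large fold induction can just reflect a low baseline. Also pretreat with BTH two or three days before infection. If that lowers counts, the pathway can work when given a head start.

Finally, upper leaves may be better defended but also better hosts, so that the effects cancel. NahG plants would reveal this if removing salicylate raises counts more in the upper leaves. If all of these show no difference, try dipping, since infiltration bypasses stomatal defense, and otherwise report that the stronger response does not confer greater resistance to these strains.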